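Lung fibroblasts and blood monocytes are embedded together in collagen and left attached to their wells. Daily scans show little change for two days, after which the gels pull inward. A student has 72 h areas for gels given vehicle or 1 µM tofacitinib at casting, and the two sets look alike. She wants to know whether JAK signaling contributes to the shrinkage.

Start with what the scan records. Percent contraction is C = 100 × (A₀ − A₇₂) / A₀, where A₀ is the uncontracted area and A₇₂ is the final area. This one number reflects three days of exchanges between the cells.

For a drug added at time t, define the effect as E(t) = C(vehicle) − C(drug at t). A large E requires both that the pathway matters and that the treatment is effective when it matters. Therefore E(0) near zero cannot distinguish an irrelevant pathway from a mistimed dose. Tofacitinib can fail at casting yet largely prevent contraction when started at 24 h, while TGF-β receptor blockade can behave the opposite way.

It follows that t must vary. Early exposure might itself alter the cells, so redosing is no sure substitute for a drug-free first day.

Run vehicle, 0 h and 24 h arms in triplicate per donor, adding drug to the existing medium. Estimate E(24) from paired donor means as the primary comparison, and verify phospho-STAT3 suppression before accepting a negative. Evidence for the best hour is thin, so try neighboring times too.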